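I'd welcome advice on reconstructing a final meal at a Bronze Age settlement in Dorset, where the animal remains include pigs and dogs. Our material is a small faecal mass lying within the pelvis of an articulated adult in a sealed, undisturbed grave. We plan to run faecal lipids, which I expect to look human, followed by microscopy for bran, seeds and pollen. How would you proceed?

Go ahead with the lipids and microscopy. Host DNA is needed for loose coprolites at settlements like yours, where specimens with human lipids can contain abundant dog DNA. Your material lies inside an undisturbed human burial, so the skeleton already tells you whose gut it came from.

Record its position, subsample the interior and keep a portion in reserve. Examine grave fill from outside the pelvis to recognise background pollen and plant debris. Then identify the food remains and report them as evidence of this person's last meals.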